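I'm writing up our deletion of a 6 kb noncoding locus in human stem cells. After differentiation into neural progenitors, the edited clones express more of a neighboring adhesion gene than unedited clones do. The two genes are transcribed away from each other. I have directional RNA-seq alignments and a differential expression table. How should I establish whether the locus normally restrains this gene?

Most people would cite the table, but it cannot distinguish promoter activation from transcription arriving from elsewhere. Your edit may have spared an unannotated antisense promoter while removing its terminator, sending RNA into the adhesion gene despite its orientation.

Display unique reads from edited and unedited progenitors, strand by strand, through both adjacent genes. Zoom in on weak signal. If a transcript normally ends inside the deleted region but now reaches the gene, claim only an allele effect. If adequate coverage shows no extension, investigate RNA, transcription and DNA mechanisms separately.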